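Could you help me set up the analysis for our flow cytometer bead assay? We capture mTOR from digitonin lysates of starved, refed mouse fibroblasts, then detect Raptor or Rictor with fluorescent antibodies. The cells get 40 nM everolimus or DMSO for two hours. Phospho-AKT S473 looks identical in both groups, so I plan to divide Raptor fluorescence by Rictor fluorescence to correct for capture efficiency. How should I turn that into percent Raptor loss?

Change the denominator first. Everolimus can reduce Rictor recovery within two hours despite steady phospho-AKT, because your beads measure associations that withstand lysis, and those need not track kinase output. If both partners fall equally, your ratio will show no effect.

1. Measure captured mTOR with an antibody against a separate epitope, and subtract control-bead background from every signal.
2. Divide each partner's signal by mTOR. Percent loss is 100 × (1 − drug ratio / DMSO ratio).
3. Run at least four matched cultures per condition, checking phospho-S6 and phospho-AKT in those lysates. Include starved cells to help separate a blocked refeeding increase from loss of existing complexes.
4. Confirm by immunoprecipitation and denaturing Western, since a masked epitope also dims a bead.
5. Add an ATP-competitive inhibitor at the lowest dose that suppresses substrate phosphorylation. If binding persists, kinase inhibition alone does not explain the loss.

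I would expect both partners to drop, although evidence across cell lines and buffers is limited. Describe that as reduced recoverable association, since the complexes might separate only during extraction.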